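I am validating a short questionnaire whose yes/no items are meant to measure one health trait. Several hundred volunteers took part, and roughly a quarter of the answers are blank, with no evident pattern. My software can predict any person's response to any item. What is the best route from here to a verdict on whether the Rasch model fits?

Base the verdict on the answers actually given, using marginal maximum likelihood. Do not round the software's predictions into the blanks. A 65% chance would become yes every time, creating excess regularity that survives refitting. The Q1 fit test may then reject a correct model more often than not, however randomly the blanks arose.

Should filling be necessary, restrict it to people who answered over half the items, and sample yes with probability 1/(1 + exp(difficulty − ability)). Either route keeps false alarms much nearer nominal. Confirm this by simulating your whole analysis.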